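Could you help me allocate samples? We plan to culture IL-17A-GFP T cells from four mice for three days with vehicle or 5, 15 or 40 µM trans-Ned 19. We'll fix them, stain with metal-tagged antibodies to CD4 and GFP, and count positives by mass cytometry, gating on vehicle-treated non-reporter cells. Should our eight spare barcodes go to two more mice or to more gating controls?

You have one untreated reference serving every treatment, which is risky whenever something besides the target feeds the same detector and differs between samples. Bacterial spores with almost no dipicolinic acid, for example, can seem to have plenty, because unidentified material absorbs at the wavelength used to assay it.

In fluorescence cytometry, your drug poses that problem. Trans-Ned 19 can add light to the GFP channel even with the UV laser off, pushing negative cells over a vehicle gate as the dose rises. There, each dose needs a gate set on equally loaded GFP-negative cells.

But that error requires an instrument that collects light. Yours counts metal ions from the antibodies, and the drug's fluorescence contributes none. Keep the common gate and your usual staining controls, and use the eight barcodes for two more mice, each across all four conditions.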